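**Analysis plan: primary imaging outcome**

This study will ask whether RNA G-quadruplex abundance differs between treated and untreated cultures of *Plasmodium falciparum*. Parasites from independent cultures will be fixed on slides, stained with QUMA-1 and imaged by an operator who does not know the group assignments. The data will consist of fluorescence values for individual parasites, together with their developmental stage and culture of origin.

Whole-parasite brightness will not be the outcome, because it overstates RNA. In fixed *P. falciparum*, much of the QUMA-1 signal looks nuclear and is DNase-sensitive. The evidence is limited and qualitative, so we will apply no correction factor and will check our own preparation. Each culture will supply parallel DNase, RNase and buffer-only slides, with DNA digestion confirmed by DAPI and matched stages imaged at identical settings. Only signal removed by RNase and spared by DNase will count as candidate RNA quadruplexes. Samples lacking these controls will be reported solely as dye fluorescence.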